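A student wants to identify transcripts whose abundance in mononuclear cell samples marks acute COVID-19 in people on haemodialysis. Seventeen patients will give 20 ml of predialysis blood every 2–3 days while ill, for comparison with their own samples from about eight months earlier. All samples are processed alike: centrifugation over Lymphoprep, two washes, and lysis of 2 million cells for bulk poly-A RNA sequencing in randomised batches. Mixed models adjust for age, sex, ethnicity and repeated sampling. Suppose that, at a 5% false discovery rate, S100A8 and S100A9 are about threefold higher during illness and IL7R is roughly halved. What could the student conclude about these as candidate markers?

The student could conclude that higher S100A8 and S100A9 and lower IL7R are candidate markers of acute COVID-19 in mononuclear cell samples from people on haemodialysis.

The comparison supports this well. Each patient serves as their own control, predialysis sampling avoids the immediate effects of a dialysis session, and identical processing with randomised batches limits technical bias. The mixed models account for repeated samples from the same seventeen people, and the changes are sizeable and pass correction for multiple testing.

One might wonder whether the changes merely reflect a different mixture of cells. S100A8 and S100A9 are abundant in monocytes and in the low-density neutrophils that enter this fraction during inflammation, whereas IL7R comes mainly from T cells, which often fall during COVID-19. A shift towards myeloid cells could therefore produce much of the pattern. That would matter for a claim that individual cells had changed their expression. The aim here, however, is to find transcripts whose abundance in the sample marks illness. A threefold rise does that whether it comes from more myeloid cells, more RNA per cell, or both, so cell composition leaves the conclusion intact. Adjusting it away could even remove useful signal.

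All three transcripts can go forward as candidates, with the usual next step of testing how well they identify acute COVID-19 in an independent haemodialysis group that includes patients with other infections.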